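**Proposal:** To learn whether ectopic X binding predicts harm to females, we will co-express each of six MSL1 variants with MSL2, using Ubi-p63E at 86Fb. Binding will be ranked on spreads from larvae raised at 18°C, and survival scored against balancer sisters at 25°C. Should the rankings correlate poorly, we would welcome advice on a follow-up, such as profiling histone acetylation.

**Review:** Each axis of this correlation comes from a different environment. Where environment influences protein dose, partly active variants can exceed a functional threshold in one setting and miss it in the other, scrambling a real relationship.

A weak variant might coat the X in your cool larvae but barely bind in the warm crosses, whose females then survive. You would wrongly infer that binding is harmless.

Although GAL4/UAS teaches us to expect less protein in the cold, females with Ubi-driven MSL1 and MSL2 at this site have more at 18°C than at 25°C. The reason remains open, and each variant needs testing. I would first blot female larval glands from both temperatures for both proteins, with twofold dilutions and a loading control. Then repeat the survival counts at 18°C with copy numbers matched, and turn to acetylation only if the disagreement persists.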